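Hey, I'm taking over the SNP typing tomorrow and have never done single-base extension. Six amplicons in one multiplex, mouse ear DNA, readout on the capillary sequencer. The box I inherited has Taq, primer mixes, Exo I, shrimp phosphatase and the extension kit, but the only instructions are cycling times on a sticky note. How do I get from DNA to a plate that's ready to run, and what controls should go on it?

You'll amplify, clean up, extend, clean up again and add formamide. I'm assuming a SNaPshot-type kit, so check these typical amounts against its manual. First identify which mix holds PCR primers and which holds extension primers, and find an old run showing the expected peaks.

Set up 15 µL PCRs with 10 to 20 ng DNA, buffer, 2 mM magnesium, 200 µM dNTPs, about 0.2 µM each primer and 0.75 U Taq. Use the sticky note's cycling and check a few on a gel. Add 5 U phosphatase and 2 U Exo I, incubate at 37 °C for an hour, then inactivate at 80 °C for 15 minutes. This matters most, because leftover primers and dNTPs give false peaks.

On ice, mix 3 µL cleaned product, 5 µL kit mix, 1 µL extension primers (about 0.2 µM each final) and 1 µL water. Run 25 cycles of 96 °C for 10 seconds, 50 °C for 5 and 60 °C for 30. Add 1 U phosphatase and repeat the incubation and inactivation to prevent dye terminator artefacts.

Combine 0.5 µL product with 9 µL Hi-Di formamide and 0.5 µL LIZ 120 size standard. Heat at 95 °C for 5 minutes, chill and spin out bubbles. Check today that you have both reagents, plus dNTPs, and that the sequencer is calibrated for the kit's dyes.

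Include both homozygotes and a heterozygote for each SNP if available, a water PCR carried right through, an extension with primers but no template, and the kit's positive control. Mixed parental DNA can stand in for a heterozygote.

Start with controls and a few samples. Dyes shift mobility and differ in brightness, so call alleles against your controls, remembering that reverse primers report the complementary base. If every reaction is weak or blank, dilute crude ear lysate tenfold and repeat the PCR.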